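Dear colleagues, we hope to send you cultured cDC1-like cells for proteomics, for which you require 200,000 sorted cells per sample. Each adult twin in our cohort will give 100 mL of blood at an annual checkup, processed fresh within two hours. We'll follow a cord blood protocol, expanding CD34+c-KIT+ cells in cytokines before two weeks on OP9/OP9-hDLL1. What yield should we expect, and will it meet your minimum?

Loss of viability in storage is the usual concern with cohort samples, but yours will be fresh. We're less sure about relying on growth that was established with a different starting population. Culture requirements can vary with where cells come from, and a scarce input leaves little margin if they multiply less than expected.

Checkup blood is non-mobilized, so each draw may contain only 15,000 to 30,000 progenitors. Such cells can remain unexpanded in cytokines and grow poorly on OP9-only layers. You may well miss our minimum and lose that year's samples.

We suggest seeding directly onto human bone marrow mesenchymal stromal cells, which are thought to support progenitor growth, mixed 3:1 with OP9-hDLL1. Irradiate them at 16 and 30 Gy, respectively, plate 3,000 in total per well, and add 1,000 progenitors with cytokines after 24 hours. By days 14 to 21, total expansion can be about 100-fold, roughly ten times that on OP9/OP9-hDLL1, and richer in cDC1-like cells. A provisional figure is 45 broadly defined cDC1-like cells per progenitor, but only some will be XCR1+CLEC9A+.

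As the benefit hasn't held everywhere, compare the feeders using volunteer blood before the checkups. Divide 200,000 by the product of your gated yield per progenitor and your sorting recovery to find how many progenitors each twin must supply.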